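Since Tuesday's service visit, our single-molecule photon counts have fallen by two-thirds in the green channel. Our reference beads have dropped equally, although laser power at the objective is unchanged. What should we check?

Check the detection path first, most likely for a wrong or misplaced emission filter or a beamsplitter left in. The beads dropping equally clears your sample, and unchanged power largely clears the laser. Ask the engineer what was touched, then work through these with the bead slide:

- Check the filters and light path. Confirm that the emission filter and dichroic are the right ones and fully seated, and that the software's wheel positions still match. Make sure the port sends 100% to the camera, and remove any DIC analyser, since a polarizer alone costs about two-thirds of the light.
- Compare camera settings with metadata from before Tuesday. A reset EM gain, preamplifier gain, readout mode or bit depth changes counts per photon, so your software may simply be miscalculating. Restore those and the exposure time, or update the conversion factor.
- Look at the illumination. The same total power over a wider field, or at a different TIRF angle, gives less intensity at the sample. Restore the beam expander setting, centring and angle.
- Inspect the objective. Clean it, use the usual oil, reset the correction collar and open any iris. Remove any DIC prism or cylindrical lens left in by mistake.

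The quickest way to separate these is to image multicolour beads and compare with old data. A loss only in green points to that channel's filters or beam alignment, while a loss in every channel suggests the camera or shared optics. Broad or asymmetric spots implicate the objective or a stray lens. Slower bleaching, with single molecules staying on longer, means weaker excitation. If signal has fallen but signal-to-noise is unchanged, suspect the gain conversion.

If nothing turns up, swap in a known good GFP cube, measure the camera gain with a mean-variance test, and send the before-and-after bead images to the service company with a request for a return visit. Flag data taken since Tuesday, because their precision estimates may be affected.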